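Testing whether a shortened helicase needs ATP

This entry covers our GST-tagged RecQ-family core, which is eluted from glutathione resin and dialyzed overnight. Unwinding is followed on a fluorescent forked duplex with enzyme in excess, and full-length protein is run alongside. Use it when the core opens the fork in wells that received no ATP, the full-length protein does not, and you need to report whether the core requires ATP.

1. Compare A260/A280 between the constructs, using dialysis buffer as the blank. The core may keep nucleotide even when full-length protein comes out clean. About 0.6 is normal, and about 1 suggests nucleotide or nucleic acid.

2. Estimate nucleotides per subunit as n = ε(R − 0.6)/(15,400 − 2,300R), where R is the ratio and ε is the molar extinction coefficient at 280 nm, including GST. This gauges the load, assuming all extra absorbance is adenine nucleotide.

3. Reserve some core and redialyze the remainder to a steady ratio near 0.6, since one night may be insufficient. Verify integrity by SDS-PAGE. Test for nucleic acid if the ratio remains high.

4. Run both samples at equal concentrations with and without ATP. Newly acquired dependence supports carryover, whereas complete inactivity suggests damage.

5. Assay an identically purified Walker A lysine-to-alanine core, because its inactivity argues against contaminating enzymes. Confirm strand separation on a gel.

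6. Turn to nucleases or passive melting if activity survives depletion or mutation. If dependence returns, report it as "consistent with co-purified nucleotide," because these checks do not identify the bound material.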